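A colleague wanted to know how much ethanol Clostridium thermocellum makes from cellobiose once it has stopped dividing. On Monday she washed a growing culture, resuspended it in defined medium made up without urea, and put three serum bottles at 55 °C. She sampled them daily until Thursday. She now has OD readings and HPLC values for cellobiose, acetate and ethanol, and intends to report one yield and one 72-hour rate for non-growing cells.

Her rate will probably understate what these cells can do. Without nitrogen, fermentation tends to stall after about a day with half the cellobiose unused, possibly because pyruvate-forming enzymes need ammonium for activation.

I would repeat the run with normal urea and limit sulfur. She should omit sodium sulfate, swap other bulk sulfates for chlorides, and cut cysteine from 0.1 to 0.01 g/L, deoxygenating carefully and adding no sulfide. Anaerobically washed cells started at OD600 0.6 to 0.7 should double about once, and the start of the plateau is time zero. A complete-medium bottle checks growth, and a sugar-free, sulfur-limited bottle reveals products from glycogen.

She also needs to measure lactate and glucose. Her yields and rates should rest on fermented cellobiose, which is moles consumed minus half the moles of glucose released. Rates drop quickly at 55 °C, so each interval needs its own, labeled as that of sulfur-limited cells.

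The recipe comes from one laboratory, so she should confirm that products keep accumulating at steady OD beyond the first day.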